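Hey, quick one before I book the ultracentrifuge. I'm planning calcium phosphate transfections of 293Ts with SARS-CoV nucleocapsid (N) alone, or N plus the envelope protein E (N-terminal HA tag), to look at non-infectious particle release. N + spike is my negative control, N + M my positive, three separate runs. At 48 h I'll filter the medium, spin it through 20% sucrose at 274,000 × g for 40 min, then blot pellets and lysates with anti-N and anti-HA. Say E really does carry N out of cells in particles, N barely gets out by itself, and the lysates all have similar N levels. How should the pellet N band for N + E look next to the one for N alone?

I'll start with what ends up in that pellet. Membrane-bound particles should cross 20% sucrose, while soluble N should mostly stay above it. Forty minutes at 274,000 × g is enough for coronavirus-sized particles in a typical rotor, and with similar N in the lysates, pellet intensity should mainly track release.

I do wonder about the HA tag, since nine extra residues are a noticeable addition to a protein of only 76. Could the tag abolish release, or create it? It sits on the short luminal N-terminus, across the membrane from the cytoplasmic tail where E would meet N. To change the answer, it would have to badly disrupt E's insertion or trafficking, or give it a new ability to export a cytoplasmic protein. A modest change in efficiency seems possible, but neither extreme is likely, and you're already supposing that E carries N out.

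I also wonder whether E, as an ion channel protein, could stress cells enough to spill N that then pellets with RNA or debris. Filtration and the cushion would remove much of that, though not all. It would take substantial extra cell death to mimic a strong signal, which seems unlikely if the monolayers look comparable at harvest. N + spike also shows the background from coexpressing another membrane protein.

So I'd expect a clearly stronger pellet N band, at roughly 46 to 50 kDa, for N + E than for N alone, which should be faint or undetectable. N + spike should resemble N alone, and N + M should be strong, though N + E needn't match it. HA-E should appear in the N + E pellet at around 10 kDa, possibly faintly. I'd go ahead and book the spin.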